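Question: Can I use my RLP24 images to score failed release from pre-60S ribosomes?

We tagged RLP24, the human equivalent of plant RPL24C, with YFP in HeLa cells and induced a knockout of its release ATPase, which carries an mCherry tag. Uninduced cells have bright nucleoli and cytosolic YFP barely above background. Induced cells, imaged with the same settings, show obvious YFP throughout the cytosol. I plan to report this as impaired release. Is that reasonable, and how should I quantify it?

Best answer: Yes, that is reasonable. Tagging the released protein causes trouble when it is already plentiful in the cytosol, because changes in the free pool can mask growth of the bound pool. That is the difficulty in Arabidopsis roots, where RPL24C-YFP begins strongly cytosolic and loses signal during a block, making nucleolar YFP-NOG1-1 the better reporter. Your uninduced cytosol is almost dark, as expected for human cells, so keep your reporter and read the increase in the usual way.

1. Check that the cytosolic signal is unsaturated and that all images were processed alike. Your matched acquisition settings then allow direct comparison.
2. Identify knockout cells by loss of mCherry before looking at YFP. Induction rarely disrupts the gene in every cell, and selecting by the reporter would bias the result.
3. Outline the cytosol and nucleus of each cell, and measure background in a nearby empty area.
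4. Subtract background from mean cytosolic intensity. An increase over uninduced cells is your main result.
5. If the nuclear signal is also unsaturated, add the ratio (cytosol − background)/(nucleus − background). Keep it secondary, since a dimmer nucleus alone will raise it.
6. Repeat the induction independently and summarize each replicate separately. If you want to classify individual cells as positive, derive the cutoff from variation among your controls.
7. Verify that the fusion shuttles by blocking export with leptomycin B, which should hold it in the nucleus. Use a dose established for HeLa cells, which need far less than seedlings.
8. To show that the extra protein is on particles, separate cytosolic extracts on sucrose gradients and compare the 60S fractions by mass spectrometry, normalized to total signal. Retained RLP24 should be enriched over controls.

A reproducible cytosolic gain in mCherry-negative cells supports impaired release, and you have no need to build another reporter line.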